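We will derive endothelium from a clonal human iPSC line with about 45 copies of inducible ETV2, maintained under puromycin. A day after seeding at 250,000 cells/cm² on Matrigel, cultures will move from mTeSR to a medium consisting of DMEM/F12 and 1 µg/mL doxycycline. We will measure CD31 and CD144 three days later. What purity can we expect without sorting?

Patchy transgene expression is the obvious concern, but a high-copy clone kept under selection makes it unlikely.

I looked harder at the reliance on one forced factor to settle cell identity, because its success can depend on what the cells are fed. With ETV2, a supplemented base such as LaSR can cut purity to about 30%, and insulin alone lowers it, for reasons still unknown. That penalty requires a supplemented medium during induction, however, and yours consists of an insulin-free base and the inducer. Your cells will also start nearly confluent, as they should.

Expect roughly 95% double-positive cells or better, along with a drop in cell number that later expansion can make up. Experience elsewhere is mixed, so let your planned staining confirm the figure. Go ahead with the dense monolayer in unsupplemented DMEM/F12 as written.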